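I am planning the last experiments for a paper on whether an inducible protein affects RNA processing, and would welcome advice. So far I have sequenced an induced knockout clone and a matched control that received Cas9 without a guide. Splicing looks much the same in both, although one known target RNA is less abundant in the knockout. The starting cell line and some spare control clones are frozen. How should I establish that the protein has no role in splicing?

Thaw the starting line and find out how much protein your control makes relative to it. Everything else depends on that number. A clone can come through Cas9 selection with enough protein to show a band and do its essential job, yet far less than normal. If it retains 20%, your comparison captures 20% of a linear response and may miss a threshold response entirely, however well replicates agree.

1. Induce the starting line, several controls and the knockout in one session. Run them on a single blot with parental lysate at full, half, quarter, eighth and sixteenth strength. Probe for your protein plus loading and induction markers, and read each clone against the dilutions.
2. Take forward the controls nearest the parental level, and collect RNA from parental cells as well. Use weak expressers only to find very sensitive targets, at comparable read depth.
3. Express every event as spliced/(spliced + unspliced), because junction counts alone rise and fall with expression.
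4. Verify several established targets by RT-PCR or qPCR. Your one responsive RNA might need only a trace of protein.
5. Re-express the protein in the knockout over a range reaching the parental amount. If parental splicing differs from both clones, recovery with increasing dose points to dosage over other clonal changes. Also use acute depletion in parental cells, or a minigene with titrated protein, since long selection allows adaptation.
6. Fit the claim to the dose. With a parental-level control, responsive targets and agreement from acute depletion, a null supports little influence under these conditions. With a low or unmeasured control, say that no splicing difference was detected between the clones and that an effect at normal expression has not been excluded.

This concern rests on one cell line, where low dosage was not proven to hide a splicing effect. Treat both dosage and compensation by other factors as explanations to test.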